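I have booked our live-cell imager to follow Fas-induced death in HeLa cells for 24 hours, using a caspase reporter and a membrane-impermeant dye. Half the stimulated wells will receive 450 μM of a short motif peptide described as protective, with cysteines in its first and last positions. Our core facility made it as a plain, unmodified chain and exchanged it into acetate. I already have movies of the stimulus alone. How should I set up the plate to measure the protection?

Have the peptide remade with an N-terminal acetyl group and a C-terminal amide before you use that booking. An unmodified chain has free ends, and with terminal cysteines this can turn a protective peptide into a damaging one. At 450 μM, expect peptide-only wells to lose viability and stimulated wells to show little or no rescue. Acetate exchange does not prevent this, and your present layout could make peptide injury look like stronger Fas signaling.

First, check the synthesis record against the original methods. Look for Ac- and -NH2, which papers often drop from the name, as opposed to H- and -OH. Request a capped serine analog too.

Second, reduce the capped material for 30 minutes at 37°C with at least one equivalent of dithiothreitol per disulfide. Verify free thiols by Ellman's assay, accounting for the reductant's contribution, and give all control wells equal carryover.

Third, film a peptide-only series from about 10 to 600 μM for the full 24 hours, in your imaging medium and at your planned density. Put the old and new batches side by side. Evidence for the damage is sparse, and this will show its extent in your cells. Catalase in duplicate wells can test the unproven idea that peroxide causes it.

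Fourth, convert live-cell counts to viability with 100 × (treated − blank)/(untreated − blank), taking the blank from cell-free wells. Advance only concentrations that retain about 90% or more.

Fifth, deliver peptide and stimulus simultaneously. Include vehicle, stimulus-only, peptide-only and analog-plus-stimulus wells. The analog tests whether protection needs thiols, but cannot vouch for the safety of the cysteine peptide.

Finally, measure ATP when the movie ends. Cells that exclude dye but have lost their ATP may simply be dying later. Choose your working dose from these results, because HeLa cells may respond differently from the published model.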